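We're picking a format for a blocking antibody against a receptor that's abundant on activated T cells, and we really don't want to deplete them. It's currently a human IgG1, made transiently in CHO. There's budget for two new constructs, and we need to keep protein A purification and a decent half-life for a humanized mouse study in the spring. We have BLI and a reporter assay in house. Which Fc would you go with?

I'd use human IgG1 with LALA-PG (L234A, L235A, P329G). It essentially eliminates Fc gamma receptor and C1q binding while preserving protein A purification and FcRn recycling.

For the second construct, I'd make IgG4 S228P/L235E, which gives you a different backbone if the first behaves poorly. S228P prevents Fab arm exchange, and L235E reduces residual receptor binding. Plain IgG4 and LALA alone retain enough activity to be a concern on an abundant target, while N297 mutants tend to be less stable, and removing the glycan may not fully stop killing.

Test both alongside your current IgG1:

1. Check yield and SEC, aiming for over 95% monomer, and confirm that binding and blocking are unchanged.
2. Use BLI to check human CD64, CD32a and CD16a V158, plus mouse Fc gamma RIV, since humanized mice retain mouse myeloid cells.
3. Confirm FcRn binding at pH 6.0 and release at pH 7.4.
4. If your reporter measures ADCC, run it against receptor-high cells. Either way, count surviving activated T cells after overnight culture with autologous NK cells and up to 10 µg/ml antibody. Primary NK cells can respond to an Fc that looks silent in binding and cell line assays, so look for survival matching coculture without antibody, even at the top dose.

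Before spring, run a small pilot measuring exposure and T cell counts, because an abundant receptor can clear antibody quickly whatever the Fc. Use an isotype control with the same mutations.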